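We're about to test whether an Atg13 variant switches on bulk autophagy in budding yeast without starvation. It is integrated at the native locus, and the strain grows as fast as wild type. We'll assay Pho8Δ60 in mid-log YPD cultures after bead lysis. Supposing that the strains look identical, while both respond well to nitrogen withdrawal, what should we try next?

Consider first that your assay asks how much material occupies one compartment at one moment. That depends on how quickly material is lost as well as gained, so a busy route can look deserted. Macrophage researchers face something similar: cells with less fat transporter on their surface can take up more fat, possibly because it shuttles out from internal stores.

In your cultures, autophagy adds active enzyme while growth probably dilutes it. Equal growth rates still compress the difference towards background, and starved cells escape the problem by barely dividing. You could have a working variant and conclude that it does nothing.

Your next move should be to halt division and let signal collect. Bring both strains to OD600 0.3, preferably in synthetic medium, and add fresh hydroxyurea to 200 mM. Sample at the start and after four and eight hours. TORC1 should remain active, which you can confirm by blotting for phosphorylated Sch9. Constitutive autophagy should appear as a progressive increase in the variant, with wild type unchanged.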